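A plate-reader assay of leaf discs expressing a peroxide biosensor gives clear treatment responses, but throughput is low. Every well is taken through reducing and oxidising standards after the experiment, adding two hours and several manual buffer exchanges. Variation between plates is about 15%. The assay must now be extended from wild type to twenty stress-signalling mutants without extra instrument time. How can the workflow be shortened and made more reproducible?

Stop calibrating every well. For a ratiometric sensor, dividing each well's background-corrected ratio by its pretreatment baseline is usually enough for screening.

- Run reducing and oxidising standards in dedicated wells during the experiment, removing the extra two hours.
- Fully calibrate each mutant once to check its range, and retain raw baseline ratios, since normalising hides resting differences. Check DTT against mock, as it may oxidise HyPer7 in redox-altered mutants. If so, use a labelled wild-type scale throughout, provided maxima are similar.
- Put treated and mock wild type, plus non-expressing discs, on every plate, and compare mutants within plates.
- Standardise leaf age, rest discs overnight, fix the gains and add treatments by injector or multichannel pipette.
- Randomise positions and spread each genotype over at least three plates, treating plate as a block.

First reanalyse existing plates this way to confirm that the conclusions hold. Reserve further full calibration for hits and mutants with shifted baselines.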